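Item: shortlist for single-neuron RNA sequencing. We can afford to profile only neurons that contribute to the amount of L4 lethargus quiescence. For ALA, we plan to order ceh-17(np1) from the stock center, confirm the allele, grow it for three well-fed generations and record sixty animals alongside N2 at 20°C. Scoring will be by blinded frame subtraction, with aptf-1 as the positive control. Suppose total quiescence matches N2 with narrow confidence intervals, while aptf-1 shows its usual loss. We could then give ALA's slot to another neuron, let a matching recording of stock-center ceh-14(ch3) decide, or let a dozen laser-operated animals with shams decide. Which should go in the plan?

Any contribution from ALA begins with the cell, passes through the transmitters and peptides it releases, and ends as still frames in the recording. A normal total excludes ALA only if the manipulation has interrupted that route. In ceh-17(np1), ALA is still present. Its axons fail to extend normally and expression of several of its genes is reduced, impairing its response to EGF, but it may still release signals in the head, and peptides can reach targets without a full-length axon. Normal quiescence could therefore mean either that ALA is dispensable or that its remaining output is enough.

The other safeguards cannot separate those readings. Genotyping confirms the allele, three fed generations reduce carryover from starvation, and aptf-1 shows that the scoring detects lost quiescence when RIS is disabled. Sixty animals give a precise estimate for the mutant, but none of this establishes that ALA is silent.

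The ceh-14(ch3) allele disrupts ALA differentiation more severely, yet it also leaves the cell in place and affects an overlapping set of genes. Any output independent of that programme could survive in both strains, so a second normal result would carry much the same ambiguity. A reduction would be hard to assign as well, because ceh-14 acts in other neurons. Laser ablation removes the source itself, while shams account for mounting and anaesthesia. Its weakness is that a dozen animals could miss a small effect, but it is the only option offered that tests the loss of the cell.

Put the laser-operated animals and shams in the plan, operating early in larval life and confirming that ALA is gone in each scored animal. Keep ALA's slot if quiescence differs from shams, and reassign it if the interval excludes the smallest effect you would pay to profile. If the interval is too wide for either, hold the slot and add operated animals.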